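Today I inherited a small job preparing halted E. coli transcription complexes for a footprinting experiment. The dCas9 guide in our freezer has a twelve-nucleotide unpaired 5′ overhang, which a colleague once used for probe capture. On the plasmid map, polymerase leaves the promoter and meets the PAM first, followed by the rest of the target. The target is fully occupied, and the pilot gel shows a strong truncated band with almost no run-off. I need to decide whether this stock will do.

A truncated band appears when polymerase runs into bound dCas9 and stops, while run-off comes from empty templates or successful passage. How readily it passes depends on which face it meets.

An overhang would worry me if polymerase came from the PAM-distal side. There it rezips the bubble and displaces the guide from its 5′ end, and an unpaired tail raises read-through, probably by helping the hybrid peel. In that arrangement I would remove the tail or replace it with a short repeat that pairs with the displaced strand.

My polymerase meets the PAM first, so the overhang lies at the opposite end from the collision. Read-through from this side is normally near zero, and such 5′ changes are not expected to alter it. The pilot gel means what it appears to mean.

I will use the freezer stock, bind dCas9 to saturation and keep the pilot's chase conditions. I will run a lane without dCas9 to confirm that polymerase can finish the template, check the truncated product's size, and proceed to footprinting.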